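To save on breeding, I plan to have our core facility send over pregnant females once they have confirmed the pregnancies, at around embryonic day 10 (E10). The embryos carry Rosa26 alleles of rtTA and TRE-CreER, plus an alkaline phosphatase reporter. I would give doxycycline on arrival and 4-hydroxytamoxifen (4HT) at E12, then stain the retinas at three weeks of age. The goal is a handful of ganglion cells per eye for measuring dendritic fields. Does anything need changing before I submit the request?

Ask the core to put every plugged female on doxycycline at E3, without waiting to confirm pregnancy. Left inactive beyond about E5, this Tet-controlled CreER largely stops being inducible, probably because its promoter is epigenetically silenced. Treatment on arrival would likely give blank retinas even with a large 4HT dose.

The useful start is roughly E2–E4, although recombination is triggered much later. Pilot 1 mg/mL in drinking water through E13, keep the injection at E12, and adjust 4HT only with that schedule fixed. Include doxycycline-only litters to check background.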